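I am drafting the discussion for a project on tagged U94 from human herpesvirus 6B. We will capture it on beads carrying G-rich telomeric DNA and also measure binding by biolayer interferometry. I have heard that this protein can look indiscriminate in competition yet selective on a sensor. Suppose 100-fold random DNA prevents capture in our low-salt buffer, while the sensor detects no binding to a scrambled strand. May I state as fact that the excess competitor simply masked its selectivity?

No, that is only a possible explanation. The disagreement is known between gel shifts and surface plasmon resonance, but its cause is unknown, and you would need to establish it for your own instruments. Abundant competitor and a probe made from the weaker strand may conceal a preference. Alternatively, long incubation in low salt may permit real nonspecific binding. Your assays also differ in surface and contact time.

Measure apparent dissociation constants for both repeat strands, the duplex and scrambled controls of matching length and composition, all in one buffer. Include the tag alone, and give a lower bound where you detect nothing.

Then put each strand on beads in turn. At subsaturating protein, titrate identical and scrambled competitors from 1- to 100-fold, with and without 0.1 M NaCl. Much weaker scrambled competition shows a preference, which is condition-dependent if it requires salt. Equal competition throughout suggests nonspecific binding under those conditions.

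Report each result with its conditions, and write that masking by competitor may contribute, while the cause remains unresolved.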